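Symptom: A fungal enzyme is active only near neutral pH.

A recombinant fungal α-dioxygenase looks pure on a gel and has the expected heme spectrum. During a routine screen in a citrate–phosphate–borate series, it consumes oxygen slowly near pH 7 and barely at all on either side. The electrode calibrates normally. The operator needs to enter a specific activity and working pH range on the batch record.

Recording "low activity, narrow range" could misdescribe a healthy, broadly active preparation.

Likely cause: Phosphate is present throughout the series. α-Dioxygenases can be several times slower in it, and the loss need not be equal at every pH. Adding enzyme or rescaling the plot will not reliably correct the shape.

Check: Assay the same batch in the screening mixture and in 0.1 M Tris–HCl, both at pH 7 and 25 °C, with 2 mM myristic acid and 1% (v/v) Triton X-100. Then add increasing phosphate to the Tris assay, matching pH and ionic strength. A progressive fall beyond replicate scatter implicates phosphate. Sensitivity is documented for few homologues, so do not skip this test.

Remedy: Repeat the screen using acetate up to pH 6, Tris–HCl from 7 to 9 and glycine–NaOH from 9 to 10, each alone at 0.1 M. Avoid PIPES, HEPES and MOPS unless they pass the same test. Confirm pH after each run, show both pH 9 rates separately, and name the buffer beside every activity on the record.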